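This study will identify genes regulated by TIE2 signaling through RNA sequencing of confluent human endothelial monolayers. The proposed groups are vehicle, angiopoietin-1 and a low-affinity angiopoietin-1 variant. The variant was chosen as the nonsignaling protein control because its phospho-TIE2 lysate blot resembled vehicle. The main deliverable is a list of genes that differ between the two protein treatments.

The variant must qualify as a control before libraries are prepared. Lysate blots can miss activation confined to intercellular contacts, because the unresponsive majority of receptor dominates the measurement. If the variant signals there, using it as the reference could erase real targets from our list.

Qualification will rest on the junctional ratio of phospho-TIE2 (Tyr992) to total TIE2, each corrected for background. Confluent coverslips will receive one-hour treatments with vehicle, angiopoietin-1, angiopoietin-2 or a variant titration that includes the sequencing dose. After co-staining and matched, unsaturated imaging, an analyst blind to treatment and phospho signal will delineate several hundred random junctions per group. At least three independent experiments will supply the replicates, and TIE2 knockdown will test specificity.

If the variant consistently exceeds vehicle, it will be analyzed as a weak agonist, and vehicle will become the reference for differential expression. If imaging is negative with working controls, the original contrast will proceed. We will state the smallest increase detectable given vehicle variability, since no universal cutoff exists.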